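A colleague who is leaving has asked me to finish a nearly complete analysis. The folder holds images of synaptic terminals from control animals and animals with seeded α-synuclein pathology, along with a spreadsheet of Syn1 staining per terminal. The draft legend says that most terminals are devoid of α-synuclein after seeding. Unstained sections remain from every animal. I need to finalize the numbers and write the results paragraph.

The word "devoid" bothers me, because it rests entirely on residues 91–99 being reachable. Aggregation might bury that stretch and silence Syn1 with the protein still in place. No reanalysis of this spreadsheet can distinguish the two, so I need the spare sections and a C-terminal antibody.

I'll run Syn1 and an antibody to residues 130–140 on consecutive series, both with the terminal marker, and reserve another series for pSer129. The marker alone will supply my outlines and terminal density. After background subtraction, each animal contributes one mean per antibody, and I'll express loss as 100 × (1 − seeded mean / control mean).

For positive fractions, I'll lock each antibody's cutoff to its negative control. Masking is only a hypothesis, so I'll also look for mundane causes of disagreement by comparing the antibodies in control animals and nudging the cutoffs.

The paragraph will open with both intensity results. If both drop but the C-terminal stain still finds protein in most terminals, I'll rewrite the legend to say that α-synuclein is reduced.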